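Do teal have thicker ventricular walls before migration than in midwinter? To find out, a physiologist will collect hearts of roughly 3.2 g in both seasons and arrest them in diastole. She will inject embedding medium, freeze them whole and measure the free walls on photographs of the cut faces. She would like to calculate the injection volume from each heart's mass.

Freezing comes between injection and measurement, so living capacity is the wrong target. Water expands as it solidifies, and frozen muscle barely stretches, which probably explains why even one stroke volume can tear the thin right wall.

The volume must therefore lie below that amount while still outlining the cavity. With heart mass M in grams, stroke volume is 0.175 × M^1.05 mL, here 0.59 mL. Inject half, about 0.30 mL, into each ventricle. One half is a practical choice with no proven optimum, so inspect spare hearts for tears after freezing.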